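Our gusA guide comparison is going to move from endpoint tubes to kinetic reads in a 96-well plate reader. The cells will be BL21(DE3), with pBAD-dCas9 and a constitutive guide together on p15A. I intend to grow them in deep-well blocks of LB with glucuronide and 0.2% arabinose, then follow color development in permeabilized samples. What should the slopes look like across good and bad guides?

First I should take arabinose out of the master mix. With 0.2% present, I can expect shallow slopes everywhere, even in no-guide wells. The cells themselves have little GusA activity under that condition, so extra time points and matched controls won't restore the range.

With no added sugar, I expect steep no-guide traces and slopes about a hundredth as large for the best guides. Basal dCas9 from pBAD probably accounts for that silencing.

My first block will hold the no-guide strain and a few non-template-strand guides within about 500 bp of the start codon, each with and without arabinose. I'll seed overnights at 1:50 into selective LB with 1 mM p-nitrophenyl glucuronide, reserving some no-guide wells with neither additive. After 3 hours at 37°C, I'll wash, permeabilize, add fresh substrate and divide each initial slope by cell density. If the good uninduced guides run nearly as flat as those reserved wells, every later block goes without arabinose.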